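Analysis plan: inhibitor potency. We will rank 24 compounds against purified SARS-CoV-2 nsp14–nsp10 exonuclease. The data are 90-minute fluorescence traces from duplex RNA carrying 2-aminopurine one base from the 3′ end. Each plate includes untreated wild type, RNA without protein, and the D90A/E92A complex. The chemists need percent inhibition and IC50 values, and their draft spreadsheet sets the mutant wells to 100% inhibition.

Define complete inhibition using RNA without protein. D90A/E92A may retain nsp10-dependent activity, so using it as zero could inflate potency. Laboratories disagree for unknown reasons, with 2-aminopurine suggesting activity and FRET or gels showing none, so check this preparation. If it rises, assay separately purified nsp10, each nsp14 variant, and their mixtures at matched concentrations before blaming RNase. Activity only on mixing supports intrinsic catalysis, although wild-type carryover remains possible. Comparable activity from one subunit suggests contamination. Fit IC50 values from post-lag slopes, using inhibition = 100 × (v_untreated − v_compound)/(v_untreated − v_blank).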